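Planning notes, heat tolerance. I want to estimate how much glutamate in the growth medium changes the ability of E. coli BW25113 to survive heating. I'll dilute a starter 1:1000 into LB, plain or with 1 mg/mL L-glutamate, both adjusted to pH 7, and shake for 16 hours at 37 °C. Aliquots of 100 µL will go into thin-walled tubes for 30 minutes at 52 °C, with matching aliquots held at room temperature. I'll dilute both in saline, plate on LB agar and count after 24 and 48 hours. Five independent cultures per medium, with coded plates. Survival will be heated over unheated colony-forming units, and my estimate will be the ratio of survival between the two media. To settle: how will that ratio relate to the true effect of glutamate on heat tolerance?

Suppose we got a tidy ratio and it turned out to be wrong. Where could that have happened? Our first suspect is growth, because glutamate might change the final density or when the cells enter stationary phase. Dividing by each culture's own unheated count removes the difference in starting numbers. It wouldn't remove a difference in physiological state, and growing cells are much more heat sensitive than stationary ones. But after a 1:1000 dilution in LB, both cultures should have spent many hours in stationary phase by hour 16. We're adding roughly 7 mM glutamate to an already rich medium, so a shift large enough to matter is unlikely.

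The step our unheated controls can't see is heating in spent medium. LB turns alkaline as amino acids are consumed, so matching the starting pH doesn't guarantee a match at harvest, and a difference harmless at room temperature could matter at 52 °C. We'd probably need a gap of a few tenths of a unit, though, and both cultures are dominated by the same peptide catabolism. The extra salt from neutralisation is also tiny beside that in LB. Reading the final pH and comparing the unheated counts is enough to check these points.

We should also remember that plain LB already contains glutamate. That could make the response small, but it doesn't bias our comparison of supplemented and unsupplemented medium.

So we should expect the ratio to track the true effect of the added glutamate, within sampling error and without an important systematic bias. A ratio of three would mean about threefold better survival, and a ratio near one would mean the supplement does little. We can run it as planned, use the 48-hour counts to include slowly recovering cells, and report it as the effect of adding 1 mg/mL glutamate to LB on stationary-phase survival after 30 minutes at 52 °C.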